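When you cut proteinase K to a minimum to preserve fluorescent proteins in expansion microscopy, adding a protease inhibitor during cell wall digestion can ruin expansion. In fission yeast digested with 3 U/ml proteinase K, adding PMSF during wall removal with Lallzyme MMX gives a mixture of unexpanded, distorted and two- to threefold expanded cells instead of uniform fivefold expansion. Lowering proteinase K further does the same. Be alert whenever you combine a crude wall enzyme with minimal protein digestion, especially before adding an inhibitor or switching to a cleaner enzyme.

Lallzyme has weak protease activity. This likely supplies part of the digestion needed when proteinase K is at its minimum, although the PMSF treatment could instead hinder wall removal. Either way, tune the two digestions together and leave Lallzyme uninhibited.

A workable recipe is Lallzyme for two hours at 30°C and, after gelation, 3 U/ml proteinase K for 30 minutes at 37°C. Use activity measured by tyrosine release from casein, because even fresh proteinase K can fall a third short of its label. The Lallzyme dose is uncertain, either 10 or 100 mg/ml, so establish it for your lot.

Protect fluorescence at other steps instead. Omit Triton permeabilization before wall digestion, while keeping 0.2% Triton in the later proteinase K buffer. For one mScarlet-I fusion, this avoids losing about a third of the signal during permeabilization and wall digestion, and cells still expand normally. A possible explanation is that Lallzyme reaches the tag less easily without detergent.

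Once those steps are optimized, add 0.05% fresh glutathione during gelation. It gives a modest, variable gain in signal, possibly by scavenging radicals. More softens the gel without adding signal, and 0.4% prevents setting. Together, minimal proteinase K, no early detergent and glutathione roughly double retention for that fusion. GFP and mEos2 also stay visible, but mCherry and PAmCherry do not, so measure retention for your own fusion.

Full expansion does not always need protease in the wall enzyme: β-glucuronidase has none detectable and can give fully expanded cells. Do not assume that it can replace Lallzyme at minimal proteinase K, or that inhibitors are safe in other species or enzyme mixtures.

Before adopting a change, split one fixed batch between your current and modified wall digestions, including a solvent control for any inhibitor. Compare expansion and brightness at your minimal proteinase K dose and a higher one. Keep the brightest condition that expands uniformly, and retitrate proteinase K whenever the species, wall enzyme or lot changes.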